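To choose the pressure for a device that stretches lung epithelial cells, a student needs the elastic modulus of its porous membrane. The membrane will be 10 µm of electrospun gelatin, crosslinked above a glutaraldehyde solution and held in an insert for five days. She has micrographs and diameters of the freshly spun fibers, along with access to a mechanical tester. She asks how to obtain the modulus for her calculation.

**1. What must she secure before measuring anything?**

She needs specimens that remain fibrous. Moisture in the vapor can weld bare gelatin into a film with different mechanics. She should spin onto roughly 175 µm of polyvinylpyrrolidone (PVP) fibers, which collapse and apparently absorb the water, leaving the gelatin network open. Support for this is thin, so she should compare about 100 fiber diameters before and after treatment, with and without backing.

**2. How does she finish the specimens?**

She exposes the desiccated stack over 25% glutaraldehyde for 90 minutes at room temperature, using a sealed chamber in a fume hood. She mounts it dry with the gelatin facing the cell compartment, then soaks away the PVP. Four hours in 2 M glycine, two buffered saline washes and equilibration in medium complete the preparation.

**3. Which modulus belongs in the pressure calculation?**

She should use the wet modulus, measured after PVP removal. The dry stack can appear ten thousand or more times stiffer, which would lead her to apply far too much pressure.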